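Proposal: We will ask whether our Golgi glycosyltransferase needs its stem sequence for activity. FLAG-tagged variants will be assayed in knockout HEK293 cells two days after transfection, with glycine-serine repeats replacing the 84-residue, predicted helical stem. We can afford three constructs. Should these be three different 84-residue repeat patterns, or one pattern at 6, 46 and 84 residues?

Review: This substitution is meant to erase one property but alters two. When a single intervention removes several things, the intended one tends to be held responsible for all the damage. Chelating calcium makes it look like an essential germination signal for Clostridioides difficile spores, probably because a separate trace requirement goes unmet too.

Your second property is geometry. Fully extended, a flexible chain reaches more than twice as far as a helix of equal residue count. All three 84-residue linkers could therefore underperform together, and their agreement would persuade you, wrongly, that the sequence is needed.

Take the second option. Equal residue count is no control for length, and a linker can fail by being either too long or too short. One near half the native count can retain activity that the matched one loses, though the evidence is limited to one enzyme. Compare all three with wild type, divide activity by enzyme abundance, and base your conclusion on the best. If any rescues fully, report the sequence as unnecessary for activity under these conditions.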